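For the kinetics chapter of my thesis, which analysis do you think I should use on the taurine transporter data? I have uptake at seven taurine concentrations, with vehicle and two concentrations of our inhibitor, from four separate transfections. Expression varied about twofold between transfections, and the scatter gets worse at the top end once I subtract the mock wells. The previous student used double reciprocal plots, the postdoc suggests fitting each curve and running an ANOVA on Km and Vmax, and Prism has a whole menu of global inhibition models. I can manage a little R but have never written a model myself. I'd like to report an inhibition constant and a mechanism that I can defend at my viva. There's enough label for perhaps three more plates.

Use global nonlinear regression in Prism. Fit the mixed inhibition model to each transfection separately, sharing parameters across its three curves, which accommodates the expression differences. Report the geometric means of the four Ki and alpha values with 95% confidence intervals. Weight by 1/Y² if scatter grows proportionally, and check the residuals.

For mechanism, compare mixed against competitive, noncompetitive and uncompetitive fits using F tests, and take Ki from the simplest model that consistently holds. If noncompetitive wins but alpha is imprecise, write "apparently noncompetitive", since noise can hide a preference for a conformation that taurine populates. Reciprocal plots distort errors, and the ANOVA gives no Ki.

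Fit before using your remaining plates. If it looks noncompetitive, compare IC50s at taurine far below and well above Km: a lower IC50 at high taurine indicates an uncompetitive component. If the mechanism is otherwise ambiguous, spend them on independent transfections with a higher inhibitor concentration and extra mock wells at high taurine, where the models diverge and your data are weakest.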